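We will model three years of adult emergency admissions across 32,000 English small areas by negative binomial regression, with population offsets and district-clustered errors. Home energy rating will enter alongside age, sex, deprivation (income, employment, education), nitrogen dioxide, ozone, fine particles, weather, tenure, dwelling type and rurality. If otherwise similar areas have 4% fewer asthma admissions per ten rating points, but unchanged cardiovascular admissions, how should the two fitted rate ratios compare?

Let's start with what negative binomial regression expects: counts with a known population at risk, multiplicative effects and more scatter than Poisson allows. Admissions fit that well. Repeat admissions and shared hospital practices make events dependent, but the dispersion term and district-clustered errors largely accommodate this. Asthma counts will be smaller, yet the model handles low counts directly, and we have 32,000 areas.

We might worry that the deprivation scores are strongly correlated, as are the pollutants. That makes their individual coefficients hard to separate, but it doesn't bias the energy coefficient. What matters for that coefficient is how much variation in rating remains after adjustment. Even if the covariates explained 80% of it, our standard error would rise only about 2.2-fold.

Would that hide a 4% effect? Suppose, roughly, that we have five asthma admissions per area and a residual rating spread of two to three points. The standard error on the log rate ratio per ten points is then around 0.01 to 0.02, somewhat more with clustering, against an effect of 0.04. So precision could affect statistical significance, but it gives us no reason to expect a shifted estimate.

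We should therefore get a rate ratio of about 0.96 per ten points for asthma and about 1.00 for cardiovascular admissions, with the latter probably having the narrower interval. Their ratio should also be about 0.96, and we should test that contrast directly. It would describe an outcome-specific association between areas, without by itself establishing the benefit of upgrading an individual home.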